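A soft-agar assay is meant to reveal whether cancer cells can grow without attachment. However, several preceding days in low serum can, for unknown reasons, suppress untreated cells even in serum-rich agar. Drug survivors then seem newly capable by comparison. A control has a past of its own, which can be mistaken for an effect of treatment.

**Exercise**

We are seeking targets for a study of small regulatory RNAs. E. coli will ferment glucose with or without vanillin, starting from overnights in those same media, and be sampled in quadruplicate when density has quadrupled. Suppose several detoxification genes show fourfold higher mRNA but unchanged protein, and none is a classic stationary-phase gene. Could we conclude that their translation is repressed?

**Solution**

The claim depends on a control only recently moved from different conditions, whose effects may not have worn off. Its overnight is the counterpart of the low-serum period, except that here the baseline may be too high. Untreated overnights accumulate acetaldehyde and can induce detoxification enzymes beyond the levels in treated overnights. After two doublings, those stable proteins could cancel a real difference, sending us after a nonexistent repressor.

No such conclusion follows, because the control may simply have inherited the enzymes. Matched precultures and the genes' identities don't exclude this, though it too needs testing. Measure the proteins in each overnight, and resample after about eight exponential doublings. Pursue repression if the gap survives dilution or the inoculum levels cannot account for it.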